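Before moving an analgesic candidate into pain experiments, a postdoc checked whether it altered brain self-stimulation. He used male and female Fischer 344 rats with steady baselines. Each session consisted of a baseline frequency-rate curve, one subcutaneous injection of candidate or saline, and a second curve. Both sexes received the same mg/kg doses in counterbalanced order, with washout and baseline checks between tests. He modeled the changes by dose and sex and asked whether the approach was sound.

Most people would start with common doses and one model covering both sexes, and here that is correct.

A shared protocol becomes troublesome when lactic acid is injected to depress responding. Fischer 344 females can need roughly 1.8% where males need 5.4%, and the higher concentration may leave females impaired for weeks. Acid must then be calibrated by sex so that unequal challenges do not distort apparent analgesia. These sessions contain only candidate or saline, so there is no acid challenge to calibrate.

He should keep his analysis. For each session, he needs the decrease in fitted maximal rate and the increase in the log frequency giving half-maximal responding. Dose, sex and their interaction are fixed effects, and rat is a random effect. Comparisons with saline then describe the compound's own effects on responding.

If he later adds acid, he should check each sex's sensitivity with a cautious ascending pilot, since the evidence is limited and varies between laboratories. The present experiment needs no change.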